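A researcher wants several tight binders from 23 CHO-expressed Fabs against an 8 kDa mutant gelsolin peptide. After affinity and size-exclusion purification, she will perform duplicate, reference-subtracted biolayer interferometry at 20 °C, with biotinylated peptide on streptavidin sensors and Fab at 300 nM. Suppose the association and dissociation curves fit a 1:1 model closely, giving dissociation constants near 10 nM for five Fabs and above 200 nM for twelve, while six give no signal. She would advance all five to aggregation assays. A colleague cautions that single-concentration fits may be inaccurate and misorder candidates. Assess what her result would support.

I first want to know how much information one curve at 300 nM contains. A 10 nM binder would occupy about 97% of sites, whereas a 200 nM binder would occupy 60%. Near saturation, plateau heights can't rank the tight binders, but the kinetics still give affinity. Taking a rough on-rate of 100,000 per molar per second, I get an association half-time near 20 seconds and a dissociation half-time near 12 minutes. At 200 nM affinity, the latter would be about 35 seconds. Those are readily distinguishable.

Could the surface make weak binders look tight? Gelsolin peptide might cluster on the sensor, and dense loading can encourage rebinding. But size-purified Fabs are monovalent, leaving little scope for avidity, and Fab in the well should greatly exceed the immobilized peptide. Severe rebinding or heterogeneity would also tend to spoil the close 1:1 fits.

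That leaves the colleague's concern about accuracy. I would allow roughly two- to threefold error from fitting and uncertain active Fab concentration. This could easily shuffle the top five, but it falls well short of the twentyfold gap to the next group. Since she is taking all five, their order doesn't affect her decision.

I would advance all five. The result supports calling them the panel's tightest binders to the immobilized peptide, with approximate affinities of 10 nM, while the six silent Fabs simply show no detectable binding in this format. A concentration series can wait until she needs precise constants, and the aggregation assays will show which binders inhibit.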